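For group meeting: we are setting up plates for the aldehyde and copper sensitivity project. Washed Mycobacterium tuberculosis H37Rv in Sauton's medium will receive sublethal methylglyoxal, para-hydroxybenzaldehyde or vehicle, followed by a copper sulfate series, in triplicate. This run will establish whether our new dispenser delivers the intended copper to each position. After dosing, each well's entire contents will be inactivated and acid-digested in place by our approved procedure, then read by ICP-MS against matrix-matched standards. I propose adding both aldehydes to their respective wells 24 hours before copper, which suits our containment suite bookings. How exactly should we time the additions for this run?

The readout here is total copper per well, so I would expect the aldehyde schedule to make no difference. For a 24 hour pretreatment to mislead, it would have to change either how much copper stays in the well or how the instrument responds to it.

The strongest candidate is that the two aldehydes age differently. Methylglyoxal is reactive, can be metabolised by the cells and may react with the asparagine in Sauton's medium, so its effect could fade overnight while para-hydroxybenzaldehyde follows a different course. That could matter when measuring copper sensitivity. But neither aldehyde loss nor bacterial recovery changes the number of copper atoms the dispenser delivers.

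Could the pretreatment hide copper instead? It might alter uptake, binding to the cell envelope or precipitation, any of which would distort a measurement of supernatant or pellet alone. Here the entire contents are digested in place, so all those pools are recovered together, and the acid should also release copper adsorbed to the walls. Overnight evaporation could concentrate the edge wells, but it leaves the amount of copper unchanged once the digests are brought to a known volume. As for instrument response, sublethal aldehyde and roughly one doubling at most should change the digest very little against the glycerol and salts already present, which the matrix-matched standards cover.

I can't find a credible route from this timing to a false verdict on the dispenser, and I am confident the proposed schedule is fine. Add methylglyoxal, para-hydroxybenzaldehyde and vehicle to their respective wells in one session, dispense the copper series 24 hours later as your bookings allow, then inactivate and digest by the approved procedure. This run needs no staggered additions or particular copper incubation time.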